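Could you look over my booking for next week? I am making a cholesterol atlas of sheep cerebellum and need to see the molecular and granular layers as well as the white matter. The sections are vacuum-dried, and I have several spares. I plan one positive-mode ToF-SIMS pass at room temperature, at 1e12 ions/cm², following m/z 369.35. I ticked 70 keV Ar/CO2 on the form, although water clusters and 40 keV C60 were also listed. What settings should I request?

Change the booking to water clusters, since two of your three targets are grey matter. Ar/CO2 could give you a bright white-matter tree with very little around it. Its impacts preserve cholesterol well, but a molecule must also be ejected and ionised to be counted. At your dose, even the more destructive C60 should give more m/z 369.35, and adjusting the Ar/CO2 cluster size is unlikely to close that gap.

Request about 20,000 water molecules per cluster at 70 keV. That comes from dividing 70,000 eV by the product of 0.20 eV/u and 18 u.

Spend your first hour on the spares, giving each beam fresh tissue and an identical dose. Average counts/(dose × area) over about five patches in each layer and in white matter. The evidence for this ranking is slim, and C60 ranges from strongest overall to nearly blind in grey matter depending on the lab.

Keep a beam that shows cholesterol in every layer. Before the atlas presents brightness as abundance, check your white-to-grey ratio against an independent assay.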